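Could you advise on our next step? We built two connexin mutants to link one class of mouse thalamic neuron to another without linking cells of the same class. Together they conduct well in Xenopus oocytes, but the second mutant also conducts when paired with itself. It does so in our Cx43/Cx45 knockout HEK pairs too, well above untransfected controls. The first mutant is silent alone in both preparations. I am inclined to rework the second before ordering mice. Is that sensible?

Yes, rework it. There is reason to hesitate when frog oocytes supply the only evidence against a mutant, because self-coupling there can be undetectable in mammalian cells. Your mutant also conducts in HEK cells stripped of their native coupling, so the leak is present in a relevant host.

1. Keep the first mutant and make new versions of the second.
2. Confirm that each reaches the membrane, since a protein trapped inside the cell will look selective for the wrong reason.
3. Mix green-tagged and far-red-tagged HEK293FT populations and count dual-labelled single cells by flow cytometry. Test each version against itself, the first mutant, Cx36 and Cx43, alongside known incompatible pairs.
4. Patch the promising versions in your knockout line, starting with about ten pairs per condition. Your present mutant makes a useful positive control for leakage.
5. Advance a version that conducts with its partner and stays at background alone.

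In mice, include groups with each mutant on both sides of the connection. Only the intended combination should alter the circuit.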